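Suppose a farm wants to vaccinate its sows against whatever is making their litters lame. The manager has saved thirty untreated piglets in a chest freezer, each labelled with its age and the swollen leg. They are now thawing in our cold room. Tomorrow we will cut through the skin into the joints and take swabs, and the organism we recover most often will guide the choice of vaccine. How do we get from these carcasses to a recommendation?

Notice that your blade will cross thawed skin, whose bacteria often survive a brief flame and could become your vaccine target. So apply 70% alcohol first, let it evaporate, move the bottle away, and then flame for 2–4 seconds. Expect roughly half as many mixed cultures as with flame alone, though the evidence is limited, so count your own. Plenty of contamination will remain. In each piglet, therefore, swab a normal-looking opposite joint first as a control, and favour organisms that are clearly commoner in diseased joints.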